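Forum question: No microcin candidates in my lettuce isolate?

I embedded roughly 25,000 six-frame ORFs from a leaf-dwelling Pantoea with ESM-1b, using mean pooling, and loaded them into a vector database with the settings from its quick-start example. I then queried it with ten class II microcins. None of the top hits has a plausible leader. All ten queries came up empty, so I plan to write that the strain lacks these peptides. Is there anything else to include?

Best answer: Pooled embeddings carry length as well as direction, and many database setups keep only direction by using cosine. At genome scale, cosine can overlook a genuine microcin with all ten queries, so you haven't shown absence. Check your settings, reload the original vectors with normalization off, and sort ascending by Manhattan distance (the sum of absolute differences) or Euclidean distance. This hasn't helped in everyone's hands, so verify it on an entire genome with a known microcin. The other microcins should rank it among their five nearest ORFs before you trust a negative.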